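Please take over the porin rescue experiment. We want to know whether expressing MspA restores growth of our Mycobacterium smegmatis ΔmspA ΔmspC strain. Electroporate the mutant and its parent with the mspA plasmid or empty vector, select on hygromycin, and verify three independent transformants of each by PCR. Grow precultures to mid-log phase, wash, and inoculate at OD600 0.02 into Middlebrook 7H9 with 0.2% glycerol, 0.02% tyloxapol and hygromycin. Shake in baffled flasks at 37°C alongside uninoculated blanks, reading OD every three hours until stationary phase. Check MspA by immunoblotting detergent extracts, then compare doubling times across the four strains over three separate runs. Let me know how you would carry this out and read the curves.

The main thing to consider is whether routine M. smegmatis methods still work in a strain with a less permeable outer membrane. Losing porins could alter antibiotic uptake and so affect hygromycin selection. However, you are verifying transformants by PCR, and all four strains carry the marker and receive the drug. Provided the deletions left no hygromycin cassette behind, selection is unlikely to mislead.

The medium could hide the defect if nutrients entered fast enough through the remaining porins. Glycerol at 0.2% is roughly 25 mM, which is generous, but phosphate and other hydrophilic nutrients also depend on these channels, and the empty-vector pair directly shows how much defect there is to rescue. Clumping could distort OD, but tyloxapol limits it without supplying fatty acid as Tween 80 can. This species also grows well without albumin enrichment.

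Excess MspA might burden the cells, which the parent carrying the mspA plasmid should reveal. On the blot, MspA is likely to run as a stable oligomer, and a faint band in the mutant could be the closely related MspB or MspD. The empty-vector mutant supplies that background, so neither undermines the expression check.

With doubling times of roughly three to five hours, your sampling should give several exponential points. I would fit the logarithm of blank-corrected OD against time over the straight portion, keeping lag and final yield separate from rate. Rescue means that the mutant expressing MspA doubles faster than its empty-vector counterpart and approaches the parent, with a smaller effect of the plasmid in the parent itself. An intermediate rate suggests partial rescue, which I would read alongside the expression level.

I am fairly confident that your controls cover the realistic risks, and I would carry out the experiment as written.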